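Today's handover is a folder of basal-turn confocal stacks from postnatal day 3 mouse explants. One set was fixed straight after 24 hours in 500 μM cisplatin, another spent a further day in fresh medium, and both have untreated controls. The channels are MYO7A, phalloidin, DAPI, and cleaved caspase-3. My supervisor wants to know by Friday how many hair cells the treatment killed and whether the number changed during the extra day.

A hair cell can lose nearly all its MYO7A staining and still be intact. This exposure does that, most likely by stalling protein production, and a day in fresh medium brings most of the signal back. If I counted that channel, I could report a massacre followed by regeneration when neither had happened.

I'll work through the rows with MYO7A hidden. Wherever phalloidin shows a bundle or cuticular plate, I'll follow the cell down and accept it if its nucleus is whole. Gaps go down as missing, while broken nuclei or cleaved caspase-3 mean dying. I need orthogonal views here, because supporting cells may be dying directly underneath caspase-negative hair cells.

Only then will I count MYO7A-positive cells along the same stretches, expressing both totals per 100 μm. I expect agreement in controls, a wide gap immediately after treatment, and near agreement a day later. Friday's answer comes from the structural totals, with brightness listed separately. It will cover only that first day of recovery.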